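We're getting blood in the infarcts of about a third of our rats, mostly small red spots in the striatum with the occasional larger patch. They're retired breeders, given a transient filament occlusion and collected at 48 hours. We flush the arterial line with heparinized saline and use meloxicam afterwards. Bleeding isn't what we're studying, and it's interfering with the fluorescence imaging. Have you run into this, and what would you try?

This sounds like hemorrhagic transformation, which is common when badly ischemic striatum is reperfused, especially in older rats. I'd shorten the occlusion and remove the heparin first.

1. Occlusion length is the likeliest driver, because longer ischemia leaves microvessels too damaged to tolerate reflow. If you're at 90 minutes or more, try 60, then 45 if needed, checking that infarcts remain adequate.
2. Heparin flushes can add up to a systemic dose. Use plain saline, or 1 to 2 U/mL in minimal volumes.
3. High pressure or glucose at reperfusion worsens bleeding, so check both and keep temperature at 37°C.
4. Meloxicam is a less likely contributor because it largely spares platelets. If bleeding persists, ask your vet about buprenorphine plus local anesthetic.

To separate these quickly, compare bleeders with the rest for occlusion time, flush volume, pressure and infarct size, then pilot six to eight rats. Blood around the skull base instead suggests filament perforation, so reduce insertion depth. Younger rats are the fallback if age isn't part of your question.

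For imaging, perfuse with PBS until clear before fixing, although this won't remove blood already in the tissue. Use far-red dyes, include an unstained section, and try TrueBlack or Sudan Black for aged-brain autofluorescence, remembering that Sudan Black adds far-red background. Mask hemorrhages by a preset rule, since excluding those rats biases you toward milder strokes.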